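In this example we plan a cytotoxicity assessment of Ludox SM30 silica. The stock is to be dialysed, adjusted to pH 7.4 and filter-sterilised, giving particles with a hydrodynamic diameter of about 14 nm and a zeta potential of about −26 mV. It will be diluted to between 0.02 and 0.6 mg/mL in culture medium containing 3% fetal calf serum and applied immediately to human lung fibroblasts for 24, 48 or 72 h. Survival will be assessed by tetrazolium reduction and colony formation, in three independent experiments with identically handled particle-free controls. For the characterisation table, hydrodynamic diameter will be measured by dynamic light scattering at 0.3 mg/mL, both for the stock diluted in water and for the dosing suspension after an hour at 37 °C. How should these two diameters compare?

The dosing suspension should give a much larger diameter. The stock in water should stay near 14 nm, whereas the sample in medium will probably read from several tens to hundreds of nanometres, with a broader distribution.

In water, charge repulsion keeps the particles apart. Medium contains roughly 150 mM salt, which screens that repulsion, and serum proteins adsorb to silica within minutes. Could the proteins simply form a thin, stabilising coat? That would need a large excess. Here, roughly 1 mg/mL of protein meets roughly 0.1 m² of silica per mL, only a few times the amount needed for a monolayer. The proteins are also similar in size to the particles and can bridge them during mixing. Clusters should form well within the hour and dominate the scattering.

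This matters because the cells will encounter protein-coated agglomerates, and the coating generally reduces silica's membrane damage. Report both diameters, measure a medium-only blank, and compare a short serum-free exposure, with matched controls, before attributing the survival results to bare 14 nm particles.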